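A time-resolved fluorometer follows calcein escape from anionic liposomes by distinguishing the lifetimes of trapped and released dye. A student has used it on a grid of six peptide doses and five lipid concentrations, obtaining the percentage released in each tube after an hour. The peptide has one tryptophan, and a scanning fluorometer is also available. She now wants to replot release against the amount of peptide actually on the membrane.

Measure free peptide, F, across the grid in matched dye-free samples. Lifetimes report efflux, so partition coefficients inferred from them are apparent and may run severalfold high. Evidence is limited, so compare both routes.

Tryptophan emissions add, so each blank-subtracted spectrum is S = Af + Bb, where f and b are unit-height log-normal bands. Fix f from peptide in buffer at concentration C and amplitude A₀, and let the blue-shifted b vary. Amplitude scales with concentration, so F = CA/A₀. Conserving total peptide P at lipid concentration L gives bound peptide per lipid, x = (P − F)/L. Interpolate between tubes, since partitioning can vary non-monotonically along either axis.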